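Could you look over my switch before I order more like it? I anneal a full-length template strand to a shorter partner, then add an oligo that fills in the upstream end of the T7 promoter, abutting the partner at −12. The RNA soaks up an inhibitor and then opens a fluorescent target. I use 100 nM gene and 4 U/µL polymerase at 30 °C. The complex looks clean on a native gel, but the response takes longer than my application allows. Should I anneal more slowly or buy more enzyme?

I would change the strand layout first. Your activator leaves a nick in the non-template strand, which slows transcription even after perfect annealing. Moving that nick to the template strand should bring you near intact-promoter speed and may roughly halve your wait. Adjusting enzyme leaves the cause in place.

Order one continuous non-template oligo carrying an upstream docking arm, the entire promoter and the transcribed region. Pair it with a template oligo whose 3′ end stops at −12. Your new activator should provide the missing template bases and grip the arm. Use at least 100 nM of it.

Then run the old and new layouts beside intact and activator-free controls, keeping the RNA and enzyme lot identical. Vary DNA up to 100 nM and polymerase from 1 to 4 U/µL, noting onset and half-response times. The expected gain comes from limited, indirect evidence, so confirm it before placing the larger order.

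For planning, half-response time ≈ lag + (free inhibitor + half the target concentration) / RNA production rate, assuming steady transcription and fast one-to-one binding.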